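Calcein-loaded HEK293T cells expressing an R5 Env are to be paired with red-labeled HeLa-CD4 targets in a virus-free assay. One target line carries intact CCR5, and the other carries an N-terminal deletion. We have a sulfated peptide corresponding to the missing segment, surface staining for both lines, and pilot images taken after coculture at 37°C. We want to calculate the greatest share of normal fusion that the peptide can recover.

A doubly labeled cell appears when assembly finishes before Env inactivates. In a simple model with assembly rate a and inactivation rate d, the successful share is a / (a + d). Peptide binds rapidly, but engaging truncated CCR5 seems to take hours, so at 37°C inactivation probably wins.

Assembly therefore needs a cooler head start. Because a is near zero without bound peptide, only time spent with peptide counts, and late addition gains little. Because cold also slows engagement, choose the warmest temperature that still arrests fusion: roughly 27°C here, versus 18°C for the intact reference.

It follows that we add 200 μM peptide on mixing, hold each line at its arrest temperature for two hours, and warm to 37°C for two more without washing.

Only contacting cells can fuse, so F = fused / (fused + unfused targets touching effectors). Subtracting background and normalizing gives percent rescue = 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

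The model is inferred from limited evidence. Verify arrest by adding saturating gp41 inhibitor to controls before warming, lengthen the hold until rescue plateaus, and report receptor densities. The answer describes capacity under favorable conditions.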